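An agent tested only against its own absence collects credit for everything that similar material would do. In yeast with disturbed lipid synthesis, the membrane-binding protein α-synuclein gathers in spots while soluble control proteins stay dispersed. This looks specific, yet ordinary fluorescent protein also forms spots when given a membrane anchor, because these cells mishandle membrane-bound proteins generally.

Similarly, tiny lipid-protein disks are used to carry a growth signal to mouse blood progenitor cells. Empty disks can raise cell numbers too, by an unknown route, so comparing loaded disks with buffer flatters the cargo. Both errors come to light with a control that keeps the material and lacks the special property.

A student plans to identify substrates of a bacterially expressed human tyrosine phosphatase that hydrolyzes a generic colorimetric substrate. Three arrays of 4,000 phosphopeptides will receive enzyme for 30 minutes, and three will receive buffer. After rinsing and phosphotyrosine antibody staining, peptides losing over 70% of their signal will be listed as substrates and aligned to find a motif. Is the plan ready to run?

The two sets of slides differ by a whole protein preparation. Catalysis corresponds to the cargo, and the protein with its impurities to the disk. Bound enzyme could hide phosphotyrosine, or a contaminant could alter peptides, reproducibly and with sequence preferences. The list could be too long and the motif spurious. Indeed, an inactive mutant can give more hits than active enzyme, for reasons not established.

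The plan needs additions, since reduced staining alone cannot demonstrate dephosphorylation. Include a catalytic mutant at the same concentration. It is an imperfect empty carrier, because it may trap true substrates, so investigate shared hits. Check that 100 µM orthovanadate preserves signal, remembering that it may also prevent binding. Probe for retained enzyme. Strip treated and buffer slides with 6 M and then 3 M urea, for 20 minutes each, and wash with water before staining; recovered signal indicates masking. Finally, assay soluble peptides by HPLC, and name as substrates those that give product.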